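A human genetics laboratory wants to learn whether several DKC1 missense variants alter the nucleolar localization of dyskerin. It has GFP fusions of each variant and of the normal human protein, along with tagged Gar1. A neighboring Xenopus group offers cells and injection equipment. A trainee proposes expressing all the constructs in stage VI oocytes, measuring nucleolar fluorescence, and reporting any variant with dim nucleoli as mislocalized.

Question 1. Why might this proposal make a harmless variant look defective?

Answer. A fusion made in a full-grown oocyte has to enter finished nucleoli. Even normal tagged dyskerin can reach the nucleus without detectably accumulating in them, while its partners Gar1 and Nhp2 accumulate well. The likely reason is that endogenous dyskerin already fills a limited number of long-lived complex cores. If the normal protein shows no enrichment, a variant has none to lose, and a higher dose is unlikely to change that.

Question 2. What procedure should the trainee follow?

Answer. The decisive change is to use embryos, where dividing cells continually assemble complexes and dyskerin can accumulate.

First, inject the normal full-length construct at the one- or two-cell stage, with Gar1 in sibling embryos. Treat 100–500 pg as a customary starting range and find the smallest dose that is easy to see.

Second, image roughly a day later, once gastrulation is over and nucleoli are present.

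Third, calculate (nucleolar intensity − background) / (nucleoplasmic intensity − background) in unwashed nuclei. A value of about one or less indicates no enrichment.

Fourth, proceed only if the normal fusion is clearly enriched. Then compare the variants at similar expression levels, confirming that each is intact and nuclear.

Question 3. How should a reduced ratio be followed up, and what remains uncertain?

Answer. Check whether the variant affects a partner-binding site, and test changes at such sites separately from changes in disordered regions. To learn whether the variant can still enter the compartment, join a red-tagged version to an anti-GFP nanobody and coexpress GFP-fibrillarin. Recruitment shows that entry remains possible.

The contrast between oocytes and embryos rests on sparse, qualitative evidence, without measured exchange rates. The trainee can verify it for the human protein by expressing the normal fusion in both.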